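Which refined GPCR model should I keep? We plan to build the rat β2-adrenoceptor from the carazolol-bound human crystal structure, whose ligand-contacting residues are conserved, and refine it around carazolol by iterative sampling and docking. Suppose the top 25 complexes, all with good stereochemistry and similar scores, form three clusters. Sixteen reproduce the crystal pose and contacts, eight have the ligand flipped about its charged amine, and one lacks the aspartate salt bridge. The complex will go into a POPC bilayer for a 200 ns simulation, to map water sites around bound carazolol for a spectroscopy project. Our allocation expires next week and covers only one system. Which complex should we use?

You are modeling a close relative of the human receptor, with the same ligand as the crystal and the same residues touching it. That gives a strong expectation that carazolol binds the rat protein in the same way. Since the scores are similar and the stereochemistry is good throughout, neither separates your candidates, and the experimental pose becomes the best guide.

Trusting a template can mislead when the target has a different pocket, a different kind of ligand or a different activation state. None of those applies here, because you want the inactive receptor bound to the very same inverse agonist. It is true that sixteen out of 25 is not independent confirmation, as sampling that starts from a template tends to return to it. The case for that cluster rests on the crystal and the conserved contacts, and would hold even if the cluster were smaller.

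The eight flipped complexes deserve a moment. Docking can preserve the strong charge interaction while swinging the rest of a ligand around, and approximate scores often fail to distinguish the results. Nothing in the rat pocket suggests a reason for a real flip. Nor should you expect 200 ns to correct one, so you would risk mapping water around the wrong orientation. The lone complex without the aspartate salt bridge is weaker still, since it loses the central anchor for this ligand class.

Your purpose does raise one practical concern. Buried cavities can exchange water slowly, so a site that starts empty might remain empty through much of the run. That affects how you prepare the system, but does not favor another pose.

Use the most central member of the sixteen-complex cluster, the one with the smallest average deviation from the others across the ligand and pocket. As a single precaution, hydrate the internal cavities before equilibration, retaining compatible crystallographic waters from the template. I am very confident in this choice of pose, though less sure that one trajectory will settle the occupancies of the most buried water sites.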